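To count the transmitter packets a nerve releases, physiologists divide the muscle's response by the size of a spontaneous blip, taken to be one packet. At overexcitable fly synapses, however, a blip probably often contains several. The assumed packet is too big, so the count comes out too small.

Spotters surveying fish face a similar difficulty. They may record nearby schools separately while merging distant ones into a single sighting. Sightings then grow scarcer and bigger with distance, suggesting missed fish even when no extra fish were missed.

In both cases, a change in grouping passes for a change in number.

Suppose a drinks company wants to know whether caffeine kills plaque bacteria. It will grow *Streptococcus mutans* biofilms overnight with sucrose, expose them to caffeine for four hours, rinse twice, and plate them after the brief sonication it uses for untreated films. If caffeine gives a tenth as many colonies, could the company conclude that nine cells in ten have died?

A colony, like a blip or a sighting, can stand for one individual or many. A clump of fifty living cells makes just one, so a treatment that holds cells together should look more lethal than it is. The proposed result could not separate death from clumping. Fish surveyors can go back and total the schools within their sightings, but a colony keeps no record of its founders, so the cure must come before plating.

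Four hours of caffeine can toughen this biofilm enough that ordinary sonication leaves large aggregates, probably because a stress-induced sugar-binding protein fastens cells to their matrix. The company should test 4 to 16 ten-second bursts, and find by microscopy the fewest that break up caffeine-treated films. It should confirm that this leaves control viability intact, then use it on every sample.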